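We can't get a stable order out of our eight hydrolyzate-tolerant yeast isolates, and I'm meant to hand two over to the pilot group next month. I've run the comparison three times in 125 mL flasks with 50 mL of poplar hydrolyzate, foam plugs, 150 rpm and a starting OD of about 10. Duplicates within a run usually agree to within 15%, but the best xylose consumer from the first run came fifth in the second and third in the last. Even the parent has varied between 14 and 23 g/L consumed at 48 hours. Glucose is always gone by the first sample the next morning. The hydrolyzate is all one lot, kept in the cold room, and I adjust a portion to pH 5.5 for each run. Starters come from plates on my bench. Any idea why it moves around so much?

I'd suspect the starters first, because cells from aging bench plates vary in hydrolyzate tolerance, and duplicates sharing a starter hide that. In order of priority:

- Streak fresh from frozen stocks, use two timed liquid seed stages, and harvest at the same growth phase.
- Check pH after equilibration and at the end, since 0.2 units noticeably changes acetate toxicity. Mix, adjust and freeze the hydrolyzate in portions.
- Match plugs and randomize shaker positions, because oxygen affects xylose uptake.

Run two more comparisons with independent starters per flask, sampling at 24, 36 and 48 hours. Include the parent from an old plate to test my guess. Rank on xylose rate relative to each run's fresh parent. If the leaders still swap, treat them as tied and choose on ethanol yield and consistency.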